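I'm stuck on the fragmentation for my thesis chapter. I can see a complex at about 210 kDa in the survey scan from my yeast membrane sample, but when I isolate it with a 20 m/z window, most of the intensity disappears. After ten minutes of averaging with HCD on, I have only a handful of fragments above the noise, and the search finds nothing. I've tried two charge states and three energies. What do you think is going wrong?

Most likely you are losing the precursor during isolation, since 20 m/z is narrow for a broad, high m/z peak. I'd work in this order:

1. With HCD at minimum, widen the window to 100 m/z, or isolate several charge states together. Recovered intensity confirms the problem. If it stays low, check quadrupole calibration.
2. Adjust source activation until the peak is sharp but intact, then recentre the window, because shedding lipids shifts it. If you're spraying vesicles and the peak needs HCD to appear, try 5% (v/v) glycerol, whose mild supercharging aids release before isolation. It may not suit yeast, so compare with and without.
3. Lengthen the injection time and ramp HCD, optimising gas pressure. If you mainly release intact subunits, eject them in the source and fragment each separately.

A handful of fragments rarely supports a search, so fix the signal first, then allow for N-terminal processing and acetylation. Failing that, match subunit masses against bottom-up proteomics of the same preparation.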